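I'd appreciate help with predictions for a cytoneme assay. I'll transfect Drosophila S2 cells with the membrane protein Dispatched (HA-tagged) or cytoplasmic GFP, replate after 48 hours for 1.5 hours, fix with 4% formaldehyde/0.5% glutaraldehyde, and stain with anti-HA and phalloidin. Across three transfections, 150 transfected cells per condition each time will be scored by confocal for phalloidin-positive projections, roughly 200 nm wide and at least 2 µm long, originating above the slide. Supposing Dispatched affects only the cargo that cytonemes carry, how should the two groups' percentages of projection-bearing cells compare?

The percentage you score depends on how often cells make or maintain projections and how reliably you detect them. If Dispatched changes only the cargo, it leaves the number and length of cytonemes alone, so any systematic difference would have to come from detection.

A 200 nm projection holds very little cytoplasm, so a membrane label can outline it much better than soluble GFP does. That could favour the Dispatched cells if you were finding projections by their HA or GFP signal. Here, however, those labels identify the transfected cells, and projections are counted by phalloidin, which stains F-actin equally in both groups. Both also share the same fixation, length cutoff and requirement for an origin above the slide, so the difference in labels should have little effect on the count.

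With 150 cells per condition, sampling alone could separate the groups by roughly five percentage points in a single transfection, with no consistent direction across repeats. The Dispatched and GFP groups should show about the same percentage of projection-bearing cells.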